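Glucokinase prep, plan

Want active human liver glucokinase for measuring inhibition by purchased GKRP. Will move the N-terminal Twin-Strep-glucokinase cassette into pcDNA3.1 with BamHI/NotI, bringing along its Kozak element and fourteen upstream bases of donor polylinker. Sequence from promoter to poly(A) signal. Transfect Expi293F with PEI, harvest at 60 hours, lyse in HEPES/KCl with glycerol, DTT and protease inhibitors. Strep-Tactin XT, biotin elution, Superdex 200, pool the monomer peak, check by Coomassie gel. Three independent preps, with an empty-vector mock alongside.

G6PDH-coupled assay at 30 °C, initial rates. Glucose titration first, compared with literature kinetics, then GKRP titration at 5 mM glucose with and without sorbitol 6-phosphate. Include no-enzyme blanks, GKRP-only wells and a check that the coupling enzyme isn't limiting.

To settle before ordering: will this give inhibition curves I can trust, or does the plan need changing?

Starting at the DNA, we are carrying fourteen bases of polylinker into the 5' untranslated region. If they contained an ATG, ribosomes could start early and reduce the yield or extend the protein. Nothing stated suggests that they do, the Kozak element travels with the cassette, and sequencing from the promoter covers that junction. The N-terminal tag is also a reasonable choice, since glucokinase generally tolerates additions there and GKRP binds across the cleft region between its domains.

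Moving to purification, biotin in the culture medium could compete for the resin, but we are lysing harvested cells and leaving most of that medium behind. Gel filtration then removes the elution biotin. Host hexokinases would give activity that GKRP cannot inhibit, creating a false floor in the curves. They should not bind Strep-Tactin, however, and are about twice the size of glucokinase, while the mock would expose any carryover. These cells are also unlikely to supply appreciable GKRP of their own.

Now we can consider the buffer. DTT protects the oxidation-sensitive cysteines of glucokinase and does not appreciably reduce the nicotinamide cofactor. Glycerol can shift the apparent glucose affinity, and chloride can weaken inhibition by GKRP, but the enzyme stock is heavily diluted into the assay, and the glucose titration would reveal abnormal behaviour. The purchased GKRP might bring contaminating activity or absorbance, which the GKRP-only wells address. Sorbitol 6-phosphate is not a meaningful substrate for G6PDH, and the coupling check shows whether we have capacity to spare. Finally, glucose opposes GKRP binding, but 5 mM is below half-saturation and leaves room for inhibition. Stronger inhibition with sorbitol 6-phosphate will itself be good evidence that we are seeing the proper interaction.

I would order and go ahead as planned. I am fairly confident that the risk of misleading curves is low, because the plausible problems are either removed during purification or would show up in checks you have already included.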